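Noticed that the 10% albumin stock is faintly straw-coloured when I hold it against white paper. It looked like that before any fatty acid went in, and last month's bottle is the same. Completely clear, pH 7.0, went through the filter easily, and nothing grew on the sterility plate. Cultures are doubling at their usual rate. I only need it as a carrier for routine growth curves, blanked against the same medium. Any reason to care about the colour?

No, a faint straw colour is normal for 10% albumin. It comes from traces of bound plasma pigments such as bilirubin, and your medium blank takes care of any slight absorbance. Carry on using it as you are.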